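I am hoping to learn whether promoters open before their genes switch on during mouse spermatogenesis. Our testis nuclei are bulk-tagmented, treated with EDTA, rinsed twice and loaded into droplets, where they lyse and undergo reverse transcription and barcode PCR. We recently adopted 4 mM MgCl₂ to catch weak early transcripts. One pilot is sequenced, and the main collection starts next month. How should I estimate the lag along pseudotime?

Protect the ATAC signal before collecting, because background can hide early promoter opening and distort your lag. Your magnesium increase helps RNA but tends to reduce the fraction of reads in peaks (FRiP). The likely culprits, though unproven, are Tn5 and unused adapters that persist through EDTA and rinsing.

Stay at 4 mM, and prepare the master mix so that each droplet contains 1 µM decoy duplex, unamplifiable by your primers, and 0.5 µM oligonucleotide complementary to the Tn5 adapter, blocked at its 3′ end. These absorb the enzyme and suppress adapter priming. Begin with reverse transcription at 42°C for 90 minutes, since extending it can also cost FRiP.

Test one batch of nuclei at 2 mM and at 4 mM with neither, either or both additives. At equal depth, look for FRiP close to the low-magnesium sample, UMIs matching the high-magnesium sample, and unimpaired barcoding.

Then collect, order nuclei by RNA, and smooth both signals along pseudotime. Subtract each promoter's half-maximum time from its transcript's, bootstrapping over animals for uncertainty.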